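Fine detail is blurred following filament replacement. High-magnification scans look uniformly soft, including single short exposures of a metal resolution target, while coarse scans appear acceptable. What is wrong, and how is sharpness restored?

The X-ray focal spot is most likely too large because the electron beam has not been properly realigned and refocused for the new filament. Spot blur grows with geometric magnification, which explains why coarse scans still look acceptable. Softness in single short exposures effectively excludes rotation errors, reconstruction settings and slow drift.

Let the vacuum stabilise and complete the manufacturer's tube conditioning first. Then run the filament adjustment, beam centring and focus calibration in the order the manual specifies. Set the heating current afresh, just at saturation, because an underheated filament gives a broad or unstable spot and overheating shortens its life. Next, put the resolution target close to the source and, at your usual voltage and low power, step the focus through its optimum, keeping the value that resolves the finest lines in both directions. Repeat at each voltage you use. Check too that small spot mode is still selected, as many tubes deliberately widen the spot above a few watts.

If centring reaches its limit, output is low, or the focus sweep never gives a sharp image, suspect that the filament is off centre or at the wrong height in its grid cap. Have a trained person reseat it to specification, inspect the cap and aperture for contamination, and replace the filament if it is bent. Conditioning and alignment will then need repeating.

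A pitted X-ray target is less likely given the timing, but if yours can be rotated to a fresh position, try that before reopening the tube. If neither helps, or changing focus has no effect at all, ask the service engineer to check the focusing lens and its supply.

Confirm recovery against an earlier resolution image or the specification, then take new flat fields and check the voxel size calibration, since the spot may have moved. Recheck centring after a few days, because new filaments settle.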